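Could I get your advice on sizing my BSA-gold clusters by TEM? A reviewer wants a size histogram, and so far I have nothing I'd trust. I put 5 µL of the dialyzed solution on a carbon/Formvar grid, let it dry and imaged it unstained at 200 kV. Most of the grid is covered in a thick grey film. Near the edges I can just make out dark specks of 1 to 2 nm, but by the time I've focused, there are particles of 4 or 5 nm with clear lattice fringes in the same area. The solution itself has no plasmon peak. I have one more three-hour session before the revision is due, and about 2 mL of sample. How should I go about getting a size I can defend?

Use a much thinner specimen and low-dose imaging, ideally HAADF-STEM. The 4 to 5 nm particles are almost certainly growing under the beam, since a substantial population in solution would give a plasmon band near 520 nm. The grey film is excess BSA, and the specks are probably your clusters.

Prepare grids the day before. Dilute in water to about 0.2, 0.05 and 0.01 mg/mL BSA, which will use very little sample. Put 3 µL on glow-discharged ultrathin carbon without Formvar, wait a minute, blot, rinse on a drop of water and blot again. Leave them unstained and dry overnight, preferably under vacuum. Avoid plasma cleaning loaded grids, which can coarsen the gold.

Spend the first half hour choosing a grid, then take a series of frames of one field to find the dose at which growth begins. Stay well below that, focusing on an adjacent area and recording only the first exposure of each fresh field. If STEM isn't available, do the same in bright field with an objective aperture and slight underfocus. Don't chase lattice fringes.

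Measure at least 200 particles across several squares, preferably on two grids, using fixed criteria in ImageJ. Report the mean, standard deviation, count, dose and detection limit, since you will undercount the smallest clusters. Keep any large particles present in first exposures, and put the dose series and absorption spectrum in the supplement to show that you controlled for growth.

If the clusters still won't hold still, report the first-frame sizes as an upper estimate and add MALDI-TOF against BSA given the same alkaline treatment without gold. The mass shift estimates gold atoms per protein, which gives the reviewer an independent constraint on size.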